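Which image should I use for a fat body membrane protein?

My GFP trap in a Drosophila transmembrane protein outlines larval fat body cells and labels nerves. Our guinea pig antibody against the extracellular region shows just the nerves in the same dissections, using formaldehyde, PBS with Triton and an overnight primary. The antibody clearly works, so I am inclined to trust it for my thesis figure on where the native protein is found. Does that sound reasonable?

Best answer: First see what happens when the antibody goes on before the fixative. You have shown that it works in fixed nerves, which does not establish that it works in fixed fat body. Basigin is the cautionary example. Conventional staining shows it in neurons and neuromuscular junctions while missing it in the larval epidermis, where live labeling reveals it. Epitope masking is a possible explanation, but the cause is unknown.

Your reporter and extracellular epitope make this worth trying.

1. Dissect fresh larvae and immerse the unfixed tissue in primary for 15 minutes at room temperature. Try 1:100 in saline, leaving out detergent so that membranes stay intact. This is the decisive change.
2. Pass the tissue through three changes of PBS, 3 minutes apiece.
3. Transfer it straight into 4% paraformaldehyde and rock gently for 18 minutes at room temperature.
4. Wash, permeabilize and block, giving half the samples Tween-20 and half your usual Triton X-100. For Tween, 0.3% is a sensible first guess.
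5. Add any counterstains, followed by secondaries. Wash and mount, keeping each sample in its assigned detergent.
6. Prepare fixed-first tissue in both detergents, plus no-primary controls, and leave the microscope settings unchanged throughout.

You need all four combinations because the evidence is qualitative and limited to rat anti-Basigin. That antibody is said to require Tween instead of Triton, though Tween alone does not bring back the epidermis. Yours may behave differently. Adjust its dilution by looking at the fat body itself.

If outlines appear, compare them with the GFP trap in tissue that has received no antibody. Antibodies can cluster proteins on living cells, and tags can misplace them, so agreement matters. Loss of signal after fat body RNAi would support specificity. If nothing appears, you still cannot claim absence, because live labeling misses intracellular protein and any surface the antibody cannot reach.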